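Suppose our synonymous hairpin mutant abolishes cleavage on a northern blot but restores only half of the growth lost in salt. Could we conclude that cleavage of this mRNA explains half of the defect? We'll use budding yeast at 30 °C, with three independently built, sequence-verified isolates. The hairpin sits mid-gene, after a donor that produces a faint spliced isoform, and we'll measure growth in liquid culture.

A stray background mutation is the obvious fear, but agreement among independent isolates would make that unlikely. Your inference, though, equates the effect of an edit with the effect of the thing it removed. What you actually measure is a balance: the benefit of losing one signal, less the cost of any signal written in its place.

All three isolates would share any splice acceptor formed by the new codons. Joined to your upstream donor, it would probably lead some uncleaved RNA to destruction. Half could then be an underestimate, and you might hunt for another cause of a shortfall you had introduced yourself. The supporting evidence, from a single gene, gives the direction of this bias but no size.

So you couldn't yet conclude that, because a synonymous mutation may open a splicing route to decay while shutting the cleavage route. Examine the altered sequence for acceptors and look for new junctions by RT-PCR. Compare an uncleaved, functional allele with a few codons deleted in frame from the hairpin tip. Then grow wild type and both alleles, with and without a donor mutation, side by side. If the deletion rescues more, the substitution matches it when the donor is disabled, and the donor mutation alone does little, suspect added splicing. If there are no new junctions and both alleles give half, this confound is unlikely and you can report that figure.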